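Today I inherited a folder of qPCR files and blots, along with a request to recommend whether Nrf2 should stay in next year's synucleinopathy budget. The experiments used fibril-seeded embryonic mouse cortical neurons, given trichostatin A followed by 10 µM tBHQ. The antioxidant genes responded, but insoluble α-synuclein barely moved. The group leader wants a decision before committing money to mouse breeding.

My recommendation depends on whether Nrf2 had a fair test, and I doubt that it did. Cortical neurons cope poorly with oxidants, and this much tBHQ starts to injure them independently of Nrf2. The resulting stress might feed aggregation while Nrf2 reduces it. That account is unproven, and the thin evidence on tBHQ leaves room for a small benefit, but I could easily discard a working pathway here.

Most of my effort should go into selecting the activator. I will run 1, 10 and 50 µM tBHQ alongside 5, 50 and 250 nM CDDO-TFEA for 8 hours. Srxn1 qPCR in astrocytes will tell me potency, since neurons keep Nrf2 silenced. Separate neuronal cultures without astrocytes will give me Jun induction, plus survival at 24–48 hours. Among doses with equivalent Srxn1 responses, I want an effective one that leaves both neuronal measures untouched. My likely choice is 250 nM CDDO-TFEA, though any electrophile needs its safe range checked in our hands.

Next I will apply 1 µM trichostatin A for 8 hours and that activator for 24 hours. I need to see Nrf2 mRNA rise with the first drug, and Hmox1 and Nqo1 with the pair. Single drugs should leave α-synuclein alone, as should the pair in Nrf2 knockouts.

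In seeded neurons, success would mean roughly half as much aggregate staining, lower phospho-Ser129 and Triton-insoluble signals, and intact soluble monomer and synaptic pools. Unchanged α-synuclein with elevated Jun would send me back to the activator. My drug-free fallback is about four days of dCas9-VP64 and MS2-p65 with three MS2-tagged Nrf2 promoter guides, again including knockouts.

I will recommend funding this repeat before deciding on the mice. Even a positive result would show only reduced burden after brief treatment in culture. Degradation rate, dopaminergic neurons and whole animals would each need their own tests.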